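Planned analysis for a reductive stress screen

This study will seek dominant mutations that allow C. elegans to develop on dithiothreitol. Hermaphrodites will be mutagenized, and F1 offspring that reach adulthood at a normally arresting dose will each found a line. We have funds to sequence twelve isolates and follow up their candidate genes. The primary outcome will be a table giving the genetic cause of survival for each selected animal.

Samples and variant calls. We will sequence the earliest unbackcrossed descendants of each founder and retain both heterozygous and homozygous variants. This choice matters most, because later tests cannot recover a candidate that was never recorded.

Rationale. Some pairs of recessive C. elegans mutations confer a phenotype in the double heterozygote, which looks like dominance in an F1. Propagation can leave a line homozygous for one and lacking the other, so rescuing that line need not explain the selected animal. Such loss rests on one isolate from iodide selection, with closely linked mutations and an inferred founder genotype. We will allow for it under dithiothreitol.

Tests. Each leading allele will be introduced into a clean background by CRISPR and scored in one and two copies, in hermaphrodites at the screening dose. Where only two copies protect, we will map the trait and test the interval's candidates, heterozygous ones included, by RNAi in wild type. Proposed pairs will be compared with each single heterozygote.

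Reporting. The table will attribute a founder's survival to one gene only when the recreated allele protects as a heterozygote.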